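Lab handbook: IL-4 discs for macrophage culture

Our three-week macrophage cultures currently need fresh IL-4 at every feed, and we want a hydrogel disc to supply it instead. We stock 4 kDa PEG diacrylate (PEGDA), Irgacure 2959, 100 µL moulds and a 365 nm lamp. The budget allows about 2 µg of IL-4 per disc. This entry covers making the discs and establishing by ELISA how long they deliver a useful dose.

1. **Cure without IL-4.** Mixing in so little cytokine can leave almost none detectably released, probably because radicals damage or tether it. Concentrated practice proteins hide this loss.
2. Dissolve 0.5% w/v Irgacure in PBS at 70 °C in darkness. Cool, then add 10% PEGDA and 5% 3-sulfopropyl acrylate potassium salt, whose negative charge slows the escape of positively charged IL-4.
3. Illuminate for ten minutes, excluding oxygen because it inhibits curing.
4. Wash each disc in 5 mL PBS for five days at 37 °C to remove unreacted material. Sterilise now, sparing the protein, and rinse three times.
5. Soak each in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C. Uptake is the mass offered minus that left in the soak and rinses, corrected for losses in a gel-free tube.
6. Transfer to 2 mL serum-containing medium. Replace it at 2, 4 and 6 hours, daily through day five, then at each feed, assaying every collection against your cells' requirement.
7. Test late samples on cells beside equally concentrated fresh IL-4 and blank-disc medium, because ELISA does not establish activity.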